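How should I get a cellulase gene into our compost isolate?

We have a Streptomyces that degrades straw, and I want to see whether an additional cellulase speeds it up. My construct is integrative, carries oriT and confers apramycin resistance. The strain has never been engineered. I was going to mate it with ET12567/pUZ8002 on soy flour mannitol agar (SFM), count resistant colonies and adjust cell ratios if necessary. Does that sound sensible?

Compare agars before touching ratios. An isolate can grow happily on SFM and produce no exconjugants there at any ratio you try, yet mate well on casein starch agar. The reason is unknown and the evidence is narrow, so test both in your first round.

1. Make casein starch agar with 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7.
2. Grow the isolate on this, SFM and ISP4 for seven days at 30, 35 and 40 °C. Harvest wherever it sporulates best, remembering that sporulation may not predict mating success.
3. Pour SFM, casein starch and any better sporulation medium, each with 10 mM MgCl₂.
4. Prepare S17-1 as well as your current donor. ET12567 helps if the recipient restricts methylated DNA. Otherwise, S17-1 can be over ten times as productive.
5. Heat spores for ten minutes at 50 °C, then pregerminate in broth for two hours at 37 °C. Mix 10⁷ and 10⁸ spores separately with 10⁷–10⁸ washed donors, avoiding a hundredfold donor excess. Include a plasmid-free donor on each agar, which should yield nothing resistant.
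6. After 14–20 hours at 30 °C, overlay with nalidixic acid and apramycin. Try 50 µg/mL each over the whole plate volume, having checked these levels against your isolate.
7. Keep plates for ten days or longer. Restreak creamy, shiny, nonsporulating colonies on selective agar without added magnesium or calcium, since these salts can make real exconjugants resemble contaminants.
8. Calculate exconjugants divided by recipient colony-forming units, but choose by colony count if you just need the strain.
9. Amplify both integration junctions and confirm that the empty attachment site is gone.

If spores disappoint, use unheated, homogenized young mycelium with 60 mM CaCl₂.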